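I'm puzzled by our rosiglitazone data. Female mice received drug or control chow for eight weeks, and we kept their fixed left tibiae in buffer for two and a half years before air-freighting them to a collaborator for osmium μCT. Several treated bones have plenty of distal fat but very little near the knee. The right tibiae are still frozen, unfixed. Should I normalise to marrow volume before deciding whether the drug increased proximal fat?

Normalising will not help if those bones have leaked, because a drained cavity still contributes its full volume. A break in the proximal cortex can make a fatty tibia look lean while its distal fat stays put. The link to long storage and flights rests on limited evidence, but you can look for the damage yourself.

Reopen every scan, controls included, with treatment concealed and contours removed. Set the display to show the decalcified wall, and search the cross-sections for a split with vacant or escaping marrow. Classify each tibia as intact or ruptured. A lean bone with a sound wall stays in.

Count the ruptures in each arm, then plot the two classes side by side for each region. Leakage should depress proximal and total values and leave distal values alike. Estimate the drug's proximal and total effects from intact tibiae, displaying the others separately. Their distal measurements remain usable if undamaged and comparable.

If every treated bone has ruptured, you have lower bounds and cannot conclude that the drug failed. Adipoq and Fabp4 qPCR on the frozen tibiae offers an independent check, although expression need not mirror volume.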